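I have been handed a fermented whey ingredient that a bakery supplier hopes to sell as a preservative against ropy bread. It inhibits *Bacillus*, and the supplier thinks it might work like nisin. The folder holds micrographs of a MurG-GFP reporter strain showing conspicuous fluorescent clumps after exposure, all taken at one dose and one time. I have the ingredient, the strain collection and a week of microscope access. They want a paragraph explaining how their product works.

I should score what is left outside the clumps before I write anything about nisin. Large MurG foci appear with nisin and vancomycin, but also with valinomycin, which simply depolarizes. My instinct is that losing the potential would wash MurG off the membrane. In fact, it apparently stays with its fluid microdomains, and clustered MreB is thought to pull some of those together. Clumps alone could therefore have nothing to do with lipid II.

First I will titrate the ingredient and those three drugs to slow exponential growth by 50–70% without lysis. For valinomycin I will begin around 10 µg/mL with 300 mM KCl, alongside a control in that medium. I will use the *B. subtilis* reporter in rich medium at 30°C and dose near an OD600 of 0.3, because the starting pattern changes with growth phase.

I will photograph at 10 and 30 minutes and reject cells that have turned pale in phase contrast. Each cell gets separate entries for large foci, small foci and cytosolic fluorescence. If small foci persist, I will suspect depolarization. If they vanish while MurG stays on the membrane, that resembles vancomycin. If the cytosol lights up, that resembles nisin. The early images matter because small foci thin out under valinomycin too. DiIC12 should show me whether the fluid domains cluster as well.

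My paragraph will rest on two firmer tests. I need both DiSC3(5) and GFP-MinD for depolarization, since whey components might disturb the dye and MinD can respond to other stresses. For wall synthesis, I will superimpose GFP-MreB pictures taken 30 seconds apart. Complete overlap means arrest, provided I consider only membrane-bound signal outside static clusters.

The MurG patterns come from just one drug per class, and a crude mixture may match none, so I will verify my references before interpreting the ingredient.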